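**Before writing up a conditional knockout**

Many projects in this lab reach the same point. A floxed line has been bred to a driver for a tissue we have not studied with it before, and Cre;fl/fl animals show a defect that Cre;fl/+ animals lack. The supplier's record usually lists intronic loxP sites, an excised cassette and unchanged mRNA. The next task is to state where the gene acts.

1. **Keep the fl/fl animals that lack Cre.** An allele with that record can still be nearly null, and the two-group comparison would credit the whole defect to Cre.
2. **Score them alongside stage-matched wild-type, Cre;fl/+ and Cre;fl/fl animals.** This is the decisive step, because it separates insertion effects from deletion effects.
3. **Stain neighboring sections for RNA and protein before the tissue is lost.** A defective allele can make RNA but no protein. Exclude antibody binding to paralogs, which could conceal the loss.
4. **Count offspring from Cre-free heterozygote matings.** Homozygotes well below 25% at weaning suggest lethality, so follow up by genotyping embryos.
5. **Inspect other organs for known null traits.** Their presence without Cre suggests a body-wide deficiency.
6. **Fit the claim to the Cre-negative homozygotes.** Normal protein and anatomy support a requirement in the lineage your reporter marks. A partial defect must be reported, and only the excess belongs to deletion. A full defect means a constitutive hypomorph, whose site of action needs another allele or targeted rescue.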